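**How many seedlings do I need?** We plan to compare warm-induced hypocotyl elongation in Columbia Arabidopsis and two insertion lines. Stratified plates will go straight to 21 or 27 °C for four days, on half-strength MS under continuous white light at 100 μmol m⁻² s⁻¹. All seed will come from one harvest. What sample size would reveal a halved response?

**Best answer:** Unequal seed age is the usual worry, but your single harvest covers that.

Your sample size depends on the effect of one cue while another, acting on the same growth, is held fixed. The fixed cue can determine how much effect there is to measure. Here light limits the response to warmth: expect wild type to gain only about 20%. Half of that is easily lost in scatter, so a defective line could pass as normal.

Settle intensity, schedule and day length together before counting seedlings. In continuous light, either dim to about 10, where length should more than double, or stay at 100 and grow everything at 21 °C for four days before moving half to 27 °C for four more. Eight-hour days can also work in bright light. Pilot with cry1, which outresponds wild type under your plan but, on limited evidence and for unknown reasons, falls below it after dimming or cool pre-growth. Then use at least 30 seedlings per group in three biological replicates.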